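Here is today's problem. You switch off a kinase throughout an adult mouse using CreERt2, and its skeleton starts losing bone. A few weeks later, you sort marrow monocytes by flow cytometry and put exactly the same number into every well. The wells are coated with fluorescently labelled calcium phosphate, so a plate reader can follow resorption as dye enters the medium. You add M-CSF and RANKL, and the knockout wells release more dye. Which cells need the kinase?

Most of you will say the osteoclasts, since we sorted everything else away. But where were those monocytes the day before? They were in a mouse whose other tissues also lacked the kinase, receiving whatever abnormal signals those tissues sent. A sorter cannot undo that exposure, and one gate can still hold different mixtures of precursors. You could get all of that extra fluorescence with a kinase that does nothing in osteoclasts.

So change the order of events. Isolate first, and delete second.

Begin with floxed CreERt2 mice that have never had tamoxifen, plus their Cre-negative littermates. Sort the cells, grow them in M-CSF and divide each mouse's culture in two. One half gets vehicle. The other gets 4-hydroxytamoxifen, starting at 300 nM for 72 hours and adjusted for deletion and viability. Now your comparison is between cells with the same life story.

Next, show that the target is gone, by genomic qPCR or a blot. A glowing reporter can flatter you. Then add RANKL, including a dose below the maximum, because a saturated assay cannot show an increase. Leave some wells with M-CSF only. Read the dye, count the multinucleated TRAP-positive cells and assay secreted TRAP.

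For the arithmetic, take treated minus vehicle in the Cre-positive cells. Do the same in the Cre-negative cells, which tells you what the drug alone does, and subtract that. Put a confidence interval on the answer, counting mice as your replicates.

Did your original effect come back? Then you have support for an intrinsic role. Is it clearly absent despite good deletion? Then suspect other cells, perhaps osteoblasts making RANKL, and test them with lineage-restricted Cre lines.

Keep the limits in mind. A dish can miss early progenitors and signals found only in bone, and paralogues may need deleting together. The evidence for carry-over also comes from a single kinase family, so we do not know how common it is. That is why you check your own gene.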